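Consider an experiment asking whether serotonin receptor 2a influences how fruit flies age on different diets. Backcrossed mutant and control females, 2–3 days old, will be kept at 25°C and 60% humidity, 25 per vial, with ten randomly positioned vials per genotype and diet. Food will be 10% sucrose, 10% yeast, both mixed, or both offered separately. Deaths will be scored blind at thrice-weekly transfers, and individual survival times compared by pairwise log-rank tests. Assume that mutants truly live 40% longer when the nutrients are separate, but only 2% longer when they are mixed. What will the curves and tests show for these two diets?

Each group contains 250 flies. Taking a rough control lifespan of 50 days and a standard deviation of 12, the difference between genotypes has a standard error of about one day. A 40% extension is about 20 days, whereas 2% is about one.

Vial-mates share conditions, so treating them as independent could make P values too small. A modest within-vial correlation of, say, 0.05 would roughly halve the effective sample size and raise the standard error to about 1.6 days. A 20-day gap still dwarfs that, and a one-day gap remains within the noise. With ten randomly placed vials per group, clustering could tip a borderline P value but would not alter this contrast.

**With nutrients offered separately, the mutant curve will lie far to the right of the control curve, with P well below 0.001. On mixed food, the curves will nearly overlap and the test will most likely be nonsignificant**, although a minority of repeats would cross 0.05.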